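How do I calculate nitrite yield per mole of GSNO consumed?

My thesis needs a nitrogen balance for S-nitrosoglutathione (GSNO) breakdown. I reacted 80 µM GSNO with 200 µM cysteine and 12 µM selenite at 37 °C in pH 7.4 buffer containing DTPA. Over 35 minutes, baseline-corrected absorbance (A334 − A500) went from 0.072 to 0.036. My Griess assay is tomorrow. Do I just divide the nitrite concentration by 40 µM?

Remeasure GSNO consumption with a time course before dividing. You probably consumed nearly all 80 µM, so using 40 would roughly double your yield. In mixtures like yours, GSNO disappears in around five minutes, and secondary products then build a lasting absorbance that your baseline correction cannot remove.

Scan the GSNO first, put in selenite followed by cysteine, and rescan at 30-second intervals for 30 minutes. Locate the trough in A334 − A500, then calculate:

GSNO consumed = 80 µM × (A_start − A_min)/A_start.

Give the time of the trough too. If absorbance recovers afterward, this consumption is a lower bound, making nitrite divided by consumption an upper bound on yield. If the spectra show that the 334 nm band has disappeared, use approximately 80 µM. Growth in uncorrected A480, or absorbance developing in a cysteine and selenite control, supports product interference.

Also, nitrite may account for only about 70% of decomposed GSNO. Enter any gap in your balance as unrecovered nitrogen, since it does not demonstrate that GSNO survived.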